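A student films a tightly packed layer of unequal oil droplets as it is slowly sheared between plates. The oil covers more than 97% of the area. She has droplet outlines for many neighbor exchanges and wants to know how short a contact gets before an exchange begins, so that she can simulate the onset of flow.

**1. Should she expect almost no flat contact in the last frame before an exchange?**

No. Multiplying shear rate by frame interval suggests so, but slow driving does not ensure slow contacts. They can collapse suddenly while the flat part is about as long as a water junction is wide. This also happens without adhesion, so it is no evidence of stickiness.

**2. How should she find the threshold?**

She should track flat length, junction width and junction center separation through many events, and take the separation at the onset of rapid collapse as the cutoff ℓ. The one-width estimate comes from a single system, so she should check it at several frame rates and shear rates.

**3. What changes in her simulation?**

In ℓ = α√((1−φ)/ρ), with measured packing φ and droplets per area ρ, the touching-junction value α ≈ 2.0 can delay yielding. She should start near 4.4, adjust α until simulated and observed droplets yield at the same elongation, and compare with her images. Above ℓ√ρ ≈ 0.3, polydisperse vertex models are unreliable, leaving direct imaging.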